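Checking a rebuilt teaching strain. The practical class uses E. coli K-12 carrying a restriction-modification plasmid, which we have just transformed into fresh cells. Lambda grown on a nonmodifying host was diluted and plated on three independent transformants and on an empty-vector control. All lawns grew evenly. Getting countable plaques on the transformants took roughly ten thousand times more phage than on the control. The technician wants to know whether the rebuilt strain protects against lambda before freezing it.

Plaque counts can understate defense when infections yield fewer progeny but still produce plaques. That calls for measuring multiplication in liquid before ranking genes or calling one weak or inactive. Here the counts have already fallen by orders of magnitude, and the only question is whether protection exists. The plates answer it.

1. Calculate each titer as plaques / (volume plated in mL × dilution), writing the dilution as a fraction. Use plates with well-separated plaques, because merged ones are undercounted.
2. Divide each transformant's titer by the control titer. This gives the efficiency of plating and cancels out the strength of the lysate.
3. Report the mean and spread across the transformants, to show that the effect does not depend on one odd clone.
4. Record that the strain protects against lambda, and freeze it. A large plating reduction demonstrates protection, so no liquid assay is needed.
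5. Note the host on which the phage was grown, because lambda from a modifying host would escape restriction in class.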